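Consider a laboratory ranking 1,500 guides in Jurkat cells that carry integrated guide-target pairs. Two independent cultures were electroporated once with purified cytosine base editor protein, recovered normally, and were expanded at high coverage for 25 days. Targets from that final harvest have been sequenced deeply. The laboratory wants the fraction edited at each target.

A late harvest deserves suspicion when dividing cells express a cytosine editor constitutively. Cells with little activity may gradually take over, so measured editing can drop and replicates can separate from about three weeks onward. Here, however, the editor was supplied once as protein and was cleared within days. No continuing editor burden existed during expansion, so the day 25 samples can be analyzed in the ordinary way. Divide edited reads by total reads at each well-covered target position, apply the routine correction for guide-target mispairing, and merge the replicates after confirming that they agree.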